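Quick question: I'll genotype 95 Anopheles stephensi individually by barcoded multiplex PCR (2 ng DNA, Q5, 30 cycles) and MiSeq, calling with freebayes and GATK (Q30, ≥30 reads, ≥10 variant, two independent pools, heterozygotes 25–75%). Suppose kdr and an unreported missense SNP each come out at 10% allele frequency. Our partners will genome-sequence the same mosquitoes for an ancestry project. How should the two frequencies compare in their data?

I'll start by turning the frequency into counts. Ninety-five diploid mosquitoes carry 190 copies of an autosomal locus, so 10% means 19 copies, probably spread across about 18 mostly heterozygous animals.

My first worry is that the unreported SNP could be a PCR or sequencing error, whereas kdr is an established variant. But 2 ng of this mosquito's DNA holds roughly 8,000 haploid genomes, so even a first-cycle error would make up a tiny fraction of the product. Q5 errors over 30 cycles fall orders of magnitude short of the 25% threshold at any one site. An artefact would have to reach that threshold in two independent pools and in many individuals, while sparing the rest. That is implausible for random error, and being unreported is weak evidence against a variant in such a diverse species.

Then I wonder about errors that would repeat in both pools. A polymorphism under a primer could hide an allele, or a co-amplified paralogue could mimic a heterozygote. However, a fixed paralogous difference would tend to appear in nearly every mosquito, and allele dropout would need a common, disruptive primer-site variant to move the frequency much. Nothing described points to either.

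Finally, I consider the partners' coverage. Because they are sequencing the same animals, there is no new population sampling error. Shallow sequencing could miss some heterozygotes, but it would affect both sites similarly, and estimating frequencies from genotype likelihoods would largely remove that bias. Each miscalled allele shifts the result by only about half a percentage point.

I expect both kdr and the new missense SNP to come out at about 10% in their data. With adequate coverage, the same individuals should carry each variant in both datasets, apart from an occasional missing or discordant call.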